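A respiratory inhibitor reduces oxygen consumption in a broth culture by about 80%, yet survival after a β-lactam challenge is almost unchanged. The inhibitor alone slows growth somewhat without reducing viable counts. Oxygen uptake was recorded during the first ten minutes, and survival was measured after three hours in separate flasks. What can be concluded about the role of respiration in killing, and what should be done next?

Very little can be concluded yet, because respiration and survival were measured at different times in different flasks. The inhibitor cuts oxygen uptake initially, but it may be consumed, evaporate or be bypassed long before three hours. The modest growth effect would fit such a recovery. Even with sustained inhibition, the remaining 20%, fermentation or other electron acceptors might maintain enough proton motive force to support killing, and a single endpoint could hide a delay.

Next, measure both in the same cultures, using untreated, inhibitor-only, antibiotic-only and combined flasks with matched density, volume and shaking. Take oxygen uptake, OD and viable counts at 0, 10, 30, 60, 120 and 180 minutes in three independent runs. Judge inhibition mainly from the antibiotic-free pair, normalised to biomass, since lysis itself lowers uptake. Check dissolved oxygen too, as dense controls may already be oxygen limited.

If respiration recovers, redose or use a more stable inhibitor and repeat. If it stays suppressed and the kill curves still match, most of the normal respiratory rate is unnecessary for killing under these conditions. Confirm that at a lower antibiotic dose, around two to four times the MIC, and with a second inhibitor or a respiratory mutant. Also check membrane potential with DiSC3(5), and include a nonlethal dose of the uncoupler CCCP as a positive control for protection. With E. coli or Salmonella, repeat in minimal glucose medium, since rich broth may help keep the membrane energised.

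Should protection appear, compare it with a culture slowed equally by another means, because slower growth alone reduces β-lactam killing.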